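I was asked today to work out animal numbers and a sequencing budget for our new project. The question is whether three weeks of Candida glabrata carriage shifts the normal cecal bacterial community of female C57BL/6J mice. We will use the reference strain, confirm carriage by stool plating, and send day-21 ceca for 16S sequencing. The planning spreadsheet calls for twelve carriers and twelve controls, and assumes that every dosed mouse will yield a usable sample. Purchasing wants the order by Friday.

The order depends on how many dosed mice will still be carriers on day 21, and I don't know that yet. I can't secure carriage with antibiotics, because they would reshape the very community we are sequencing.

Without drugs, three weeks at roughly 10³ CFU/g of cecum is possible, but support for that comes from just one facility. Elsewhere, mice can lose a comparable dose in under a week. The difference is unexplained, so Friday's order should cover a pilot.

I'll spread acclimated, eight-week-old females over several filter-top cages. They will have standard chow and plain water from delivery, and no immunosuppressants. Each gets one gavage of 10⁸ wild-type cells, while controls in their own cages get buffered saline. I'll take individual stools on days 1, 3, 7, 10, 14, 17 and 21, plus ceca at the end. The first positives could simply be transit.

Sensitivity matters because missed carriers would distort my estimate. Weighed samples go onto chromogenic Candida agar, including undiluted homogenate. CFU/g equals colonies × dilution factor × homogenate volume ÷ (volume plated × mass in grams). Plating 0.1 mL from 50 mg in 0.5 mL makes one colony worth 100 CFU/g, so a typical cecum might give only ten colonies. I'll record that limit, log CFU/g and the fraction positive.

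We go ahead if most mice reach a plateau and remain positive through day 21, and the controls grow nothing. I can then divide twelve by the carrier fraction to estimate how many to dose, adding a margin for variation between cages.

If the yeast disappears, I'll check that the inoculum was alive and the plating sensitive enough. Clearance could well be real. Ampicillin at 1 mg/mL in the water would be the fallback for carriage, but it would defeat this project's question, so we would need to rethink. The sequencing money stays uncommitted until then.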